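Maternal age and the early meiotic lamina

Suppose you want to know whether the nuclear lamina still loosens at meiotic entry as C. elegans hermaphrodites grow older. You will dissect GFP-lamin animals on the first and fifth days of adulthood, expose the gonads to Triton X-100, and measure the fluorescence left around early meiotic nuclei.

Measure the rim-to-interior lamin ratio in unextracted gonads at both ages, alongside the Triton assay. This ratio normally drops as germ cells enter meiosis. Certain worm mutants with partly impaired lamin phosphorylation lose the drop while still releasing lamin into detergent. Whether aging does anything similar is an open question, but Triton alone would not reveal it.

Begin with about five gonads per age. Take single confocal planes through nuclei in the mitotic zone and the transition zone, where meiosis begins. With the ages concealed, subtract background and divide each nucleus's rim intensity by its interior intensity. Then calculate one value per gonad:

Score = mean transition-zone ratio / mean mitotic ratio

Check that young adults score below 1. Compare the ages directly, treating gonads as replicates and collecting more if the confidence interval is wide. The Triton samples help show how severe any defect is.

If older animals have a smaller drop despite extracting normally, report a partial defect. If both measurements match, report no detectable age effect in these two assays.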